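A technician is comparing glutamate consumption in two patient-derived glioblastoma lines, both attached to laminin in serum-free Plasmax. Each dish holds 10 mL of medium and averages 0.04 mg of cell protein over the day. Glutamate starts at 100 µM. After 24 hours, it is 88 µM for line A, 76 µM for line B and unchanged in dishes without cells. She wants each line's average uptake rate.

1. Most people would subtract the final concentration from the initial one and divide by the time. When would that fail?

It fails if glutamate runs out before collection. Established monolayers of this type can use up 100 µM in around 3 hours and then spend about 21 hours with almost none. The difference then records only how much was provided. That speed is not seen in every laboratory, so always check your own endpoint against the assay's floor.

2. Does anything here prevent her from using the simple calculation?

Nothing does. Both dishes retain most of their glutamate, which fits with having few cells in a large volume. The cells had substrate throughout the day, and the controls show no background loss. The endpoint therefore gives a valid daily average.

3. What should she report?

Net uptake equals the hourly concentration drop times the volume, divided by protein. Line A removes 0.5 µM per hour, giving 0.5 × 10 ÷ 0.04, or 125 nmol per hour per mg. Line B removes 1 µM per hour, giving 250 nmol per hour per mg.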